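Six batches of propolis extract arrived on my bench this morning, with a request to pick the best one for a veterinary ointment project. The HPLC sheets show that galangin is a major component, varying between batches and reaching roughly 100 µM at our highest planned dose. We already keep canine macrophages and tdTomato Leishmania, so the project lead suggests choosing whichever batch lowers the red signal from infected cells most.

The galangin content worries me. Flavonol aglycones can make macrophage cultures read red at tens of micromolar, and I can't rely on rinsing or subtracting a blank to fix it. Each batch would carry a different false signal, so I might reject the most active extract for being the brightest.

The choice therefore has to rest on amastigote counts. I'll dose infected chamber slides with each extract series, fix, apply Giemsa, and inspect 200–500 macrophages per culture under oil. Multiplying percent infected by average amastigotes per infected cell gives an index. From 100 × (1 − extract index/vehicle index), I can fit each batch's IC50.

Little is known about thresholds even for pure compounds, so I won't borrow one for a mixture. Every batch and dilution gets uninfected wells, washed and read. I'll use fluorescence only where those stay within vehicle variation and infected wells show no dose-related rise. Subtracting these matched wells might rescue other doses, but counts must confirm that first.

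Before recommending anything, I'll measure host toxicity over the same exposure and compare CC50/IC50 across batches.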